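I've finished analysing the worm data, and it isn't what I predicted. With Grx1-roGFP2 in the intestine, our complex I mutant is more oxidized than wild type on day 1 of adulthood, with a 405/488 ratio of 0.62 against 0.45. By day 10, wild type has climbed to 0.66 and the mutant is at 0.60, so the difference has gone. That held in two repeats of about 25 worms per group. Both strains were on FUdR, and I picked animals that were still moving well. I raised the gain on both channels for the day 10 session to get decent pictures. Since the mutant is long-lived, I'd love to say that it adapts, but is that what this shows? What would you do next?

Not yet. The mutant barely changes (0.62 to 0.60), so the simplest reading is that wild type catches up. Changing gain can also shift the ratio, so only your within-day comparisons are secure: the mutant is more oxidized on day 1, and its ratio is similar on day 10.

I would repeat it with these changes:

- Image both ages in one session using staggered cohorts and identical settings. Calibrate each group with diamide and DTT, increasing doses until the ratios plateau. This also shows whether the strains converge because the sensor has reached its ceiling.
- Subtract background from age-matched, sensor-free worms of each strain. Gut autofluorescence rises with age, especially at 405 nm, and could explain the wild-type climb. Since you needed more gain, compare raw brightness between strains too, as prolonged redox imbalance may dim some sensors beyond ageing alone. Report worms near background as unmeasurable, with counts per strain.
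- Pick live worms at random and score movement, since choosing good movers selects more strongly in the faster-ageing strain.
- Add days 5 and 15 and run three independent repeats, testing the genotype by age interaction. Keep FUdR matched, then confirm without it.

You may rescue the existing data by imaging one stable sample at both gain settings and correcting each channel.

A fall in the mutant's calibrated oxidation would support adaptation. You could then test whether adult-onset skn-1 or atfs-1 RNAi prevents both that fall and the longevity. If it stays flat while wild type rises, say it avoids further age-related oxidation.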